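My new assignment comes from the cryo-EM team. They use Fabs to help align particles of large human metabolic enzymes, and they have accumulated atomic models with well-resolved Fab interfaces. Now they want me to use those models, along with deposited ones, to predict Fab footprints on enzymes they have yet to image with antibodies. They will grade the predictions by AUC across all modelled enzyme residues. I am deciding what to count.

These big particles have plenty of interior, and I am tempted to ignore it. But whichever instrument supplied the coordinates, interior residues are negatives in this test. Their distinctive composition supplies much of a summed propensity score's strength, and a geometric burial term is an incomplete substitute. My reference set will therefore be every residue outside the footprint, with no accessibility threshold. For each amino acid, I will take the log of its footprint frequency divided by its reference frequency, then score positions by a distance-weighted sum over a wide sphere.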